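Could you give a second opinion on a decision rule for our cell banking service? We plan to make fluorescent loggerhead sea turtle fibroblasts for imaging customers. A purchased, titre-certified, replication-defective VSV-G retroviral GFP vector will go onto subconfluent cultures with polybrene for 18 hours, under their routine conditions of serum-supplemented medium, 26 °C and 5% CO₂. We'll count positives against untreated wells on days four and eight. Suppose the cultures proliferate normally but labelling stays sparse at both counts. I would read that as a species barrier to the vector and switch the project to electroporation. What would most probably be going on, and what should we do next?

What could keep labelling sparse? A simple retrovirus needs dividing cells, but these proliferate normally. Slow GFP accumulation should be apparent by day eight. A bad stock is unlikely with a certified titre, though handling losses are possible.

Is a species barrier convincing, then? I doubt there is one at entry. VSV-G works across a very wide range of animals, including fish. Restriction after entry or a weak promoter remains possible, but these counts cannot identify either. A weak promoter could also follow you into electroporation.

What else differs from the conditions behind that titre? Temperature does. The titre was almost certainly measured in mammalian cells at 37 °C, and your cultures are eleven degrees cooler. The turtle cells are comfortable there, but the vector's enzymes come from a mammalian virus. I would expect uptake, reverse transcription and integration to slow. Particles could then be degraded before they finish. Would waiting help? No, because a failed integration is still missing on day eight. Healthy growth and two low counts fit this explanation well.

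Can the cells take some warming? I expect them to tolerate about 30 °C, and perhaps several hours at 37 °C. I am less sure about a full 18 hours, so I would test a shorter pulse.

My leading explanation is that transduction is too cold. I hold that with moderate confidence, and I would not switch methods on your rule. Repeat the same dose at 26 °C, at 30 to 33 °C overnight, and with the first six hours at 37 °C. Return everything to 26 °C and count as planned. Include warmed wells without vector to check survival. Also transduce a permissive mammalian line at 26 and 37 °C to check the stock and its cold sensitivity. Move to electroporation if the stock works but tolerable warming fails to improve turtle labelling.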